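Could your method be altering the thing you want to see? Microscopists distinguish sister chromatids by digesting a labelled DNA strand and probing its partner. In fly testes, strong acetic acid fixative can produce signal even without the label, probably because acid damage opens either strand to digestion.

Sequencing users face something similar with fragments cut out during DNA repair. Some polymerases copy fragments that lack an end adapter, probably by starting at similar bases inside them. After software trimming, the cut appears misplaced. Both methods generate new molecular forms and then present them as the sample's own.

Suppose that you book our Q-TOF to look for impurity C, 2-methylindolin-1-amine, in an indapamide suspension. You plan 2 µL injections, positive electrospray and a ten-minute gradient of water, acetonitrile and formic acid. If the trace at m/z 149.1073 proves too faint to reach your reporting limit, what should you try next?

Whenever a reactive substance passes through a forceful treatment, a faint signal may mean that much of it has become something else. Your amine is the counterpart of the DNA, and the ion source may be altering it, although oxidation in solution is also possible. You could blame poor sensitivity while most of the signal sits two mass units away.

Unlike a false stain or shortened read, this altered form is useful. Impurity C can be detected chiefly as [M+H−2H]⁺, so re-extract your full scans at 147.0917 ± 0.003, treating 149.1073 as support only. The gain is unknown, so measure it in spiked suspension. Run fresh standards of the amine and, if available, its degradant 2-methylindol-1-amine. Their 147.0917 ions share a formula, so we require retention times for identification.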